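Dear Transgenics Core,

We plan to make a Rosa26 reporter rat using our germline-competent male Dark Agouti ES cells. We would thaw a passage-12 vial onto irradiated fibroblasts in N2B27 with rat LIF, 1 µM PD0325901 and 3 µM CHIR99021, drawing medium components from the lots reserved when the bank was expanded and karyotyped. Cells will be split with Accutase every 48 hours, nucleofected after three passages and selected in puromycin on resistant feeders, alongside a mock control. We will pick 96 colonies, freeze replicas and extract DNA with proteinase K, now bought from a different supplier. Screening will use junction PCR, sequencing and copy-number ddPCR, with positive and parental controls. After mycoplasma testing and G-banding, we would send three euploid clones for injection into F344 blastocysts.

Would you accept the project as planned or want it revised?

My first question is whether these cells will stay germline competent through targeting, since rat ES cells are less forgiving than mouse cells. The CHIR99021 concentration deserves thought, because strong GSK3 inhibition can push rat cells towards differentiation through excess beta-catenin signalling. However, 3 µM with PD0325901, LIF and feeders is a workable condition for Dark Agouti lines, and nothing here suggests that this line tolerates it poorly. Lowering it would introduce an untested condition. Variation in B27 or LIF would worry me more, but the components come from the lots reserved when the bank was expanded.

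Next I consider losses during handling and selection. Rat colonies attach loosely, and large aggregates tend to deteriorate, so feeders and Accutase splits every 48 hours suit them. Puromycin would kill ordinary feeders and leave targeted cells unsupported, but these feeders are resistant, and the mock control will show whether selection is working. Chromosomal drift is a real possibility after further passaging and cloning, which is why it matters that the final clones get their own G-banding.

The one stated change is the proteinase K supplier. That enzyme touches only the material used for DNA extraction, so it cannot harm the frozen replicas. Poor digestion or residual activity could spoil PCR, but this should appear as failed controls or a weak ddPCR reference signal, and the extraction could be repeated. Junction PCR alone could miss extra integrations, but the copy-number assay covers those.

Finally, I check the host. F344 blastocysts are compatible with Dark Agouti cells, and pigmented coat patches will identify chimeras against the albino background. A euploid clone can still fail to transmit, but sending three spreads that risk reasonably.

I would accept the project as planned. I am fairly confident that the main remaining risk is ordinary variation in germline transmission between clones, and I see no revision that is likely to reduce it enough to be worthwhile.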